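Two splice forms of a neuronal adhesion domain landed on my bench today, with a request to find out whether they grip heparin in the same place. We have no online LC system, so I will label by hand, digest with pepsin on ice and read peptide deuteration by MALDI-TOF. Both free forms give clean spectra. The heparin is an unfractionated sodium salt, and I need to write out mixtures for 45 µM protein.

One long heparin chain can hold several proteins, whichever spectrometer reads the peptides. Saturating, or merely matching concentrations, could make both forms look protected throughout and erase the peaks I need to compare.

I'll therefore begin each at 9 µM chains, a 5:1 protein excess, flanked by zero and 22.5 µM. My first quench comes within 30 seconds, when local differences should show best. I'll adjust toward the minimum heparin that repeatedly marks distinct regions without sacrificing peptides.

Others have had uneven success with this, so each form gets its own deuterated check.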